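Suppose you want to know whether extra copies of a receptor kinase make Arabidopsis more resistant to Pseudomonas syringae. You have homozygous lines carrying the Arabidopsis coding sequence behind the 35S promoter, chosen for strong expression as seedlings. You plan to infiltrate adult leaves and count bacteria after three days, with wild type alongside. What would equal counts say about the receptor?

Start from what the bacteria encounter. Wild type contains only native receptor, W. A transgenic line contains its own native receptor, N, plus the transgene's product, T. The dose advantage being tested is therefore:

R = (N + T) / W

Seedling screening gives R before infection. Bacterial growth also depends on R during infection, when any of the terms can move.

T can move even with 35S driving it. In Pseudomonas-infiltrated Arabidopsis leaves, output from such transgenes can drop, persist or climb within about a day. Labs get different results, and nobody knows why, so you need your own line's value.

N and W move if infection induces the gene. Were the native copy equally expressed in both genotypes, R would reduce to 1 + T/W, which approaches 1 as W grows. Even a perfectly steady transgene can thus lose its advantage, and a transcript lead of about fivefold is no guarantee.

The procedure follows from these terms.

1. To obtain both halves of the ratio, infiltrate each line and wild type with bacteria or mock solution, using at least three plants per combination.
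2. Because counts reflect growth throughout the infection, collect leaves at 14 to 20 hours and again on day three.
3. To capture N + T, blot with an antibody against the receptor itself, or measure transcripts by RT-qPCR of a region common to both copies. A tag antibody gives only T.
4. To keep the scale fixed, normalise to total protein or to reference transcripts unaffected by infection.
5. Compare each line's infected and mock values. If they agree, the uninfected level serves for these conditions alone. Otherwise, report the infected level.
6. Calculate R from the infected samples at each harvest.

Count a line as a test of extra receptor only where R clearly exceeds 1, allowing for variation between plants. For any other line, record equal bacterial counts as inconclusive.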